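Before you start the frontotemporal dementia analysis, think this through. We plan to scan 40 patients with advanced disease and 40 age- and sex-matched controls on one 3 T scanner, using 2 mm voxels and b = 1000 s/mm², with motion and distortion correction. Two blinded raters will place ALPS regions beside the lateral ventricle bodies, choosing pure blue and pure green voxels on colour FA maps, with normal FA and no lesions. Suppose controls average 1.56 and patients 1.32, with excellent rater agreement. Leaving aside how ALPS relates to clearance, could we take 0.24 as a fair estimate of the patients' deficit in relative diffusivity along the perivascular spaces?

The index divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. To attribute a difference to perivascular spaces, I need the surrounding tissue to contribute the same asymmetry in both groups.

One scanner, matching, and motion and distortion correction deal reasonably with technical and demographic differences. Blinding and good agreement make rater error an unlikely explanation. I can accept 0.24 as a difference in the index, but I still need to know what produces it.

Pure blue and green voxels tell me that the principal eigenvector points the right way, which limits error from tract tilt. ALPS, however, then depends essentially on the ratio of the second and third eigenvalues, about which colour says nothing. Normal FA hardly constrains that ratio either. For illustration, eigenvalues of 1.40, 0.61 and 0.39, in units of 10⁻³ mm²/s, give a ratio of 1.56, while 1.40, 0.57 and 0.43 give about 1.32. Both have an FA near 0.6 and would look practically identical to the raters.

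A minority of left-right fibres, such as callosal axons crossing the corona radiata, can create this asymmetry, as can fanning within a tract. Advanced frontotemporal dementia causes axonal loss and ventricular enlargement, which can alter both without visible lesions. These changes would be systematic in the patients, so averaging over 40 would not remove them.

Could perivascular water nevertheless dominate? With a denominator near 0.45, a change of 0.24 requires about 0.1 in left-right diffusivity. If perivascular fluid occupies around 1% of these voxels, which is my rough guess, even free diffusion at 3.0 contributes only about 0.03, and less to a fit at b = 1000. Tissue changes can much more easily supply the whole effect, and a single-shell tensor cannot separate the contributions.

I would report 0.24 only as a difference in ALPS index. Reading it as the perivascular deficit carries a serious risk of mislabelling white matter degeneration, and the true perivascular difference could be much smaller or absent.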